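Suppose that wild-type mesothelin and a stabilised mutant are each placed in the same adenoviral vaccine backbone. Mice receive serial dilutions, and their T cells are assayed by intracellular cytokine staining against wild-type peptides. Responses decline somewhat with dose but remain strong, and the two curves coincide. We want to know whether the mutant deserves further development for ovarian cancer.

Write the response as R = g(N) × h(pa). Here N counts transduced cells, p is the platform's output per cell, a is the design's relative antigen yield, g increases with N, and h rises to a plateau. This model is a hypothesis.

At equal doses, g cancels, leaving a mutant-to-wild-type ratio of h(pa)/h(p). If p is large, both terms sit on the plateau and the ratio is one. Once most transduced cells carry a single vector, dilution changes only N, which has already cancelled. The curves can therefore coincide even when the mutant is better.

We should instead try lowering p by changing platform. Prime and boost intramuscularly with about 1.5 µg of mRNA in lipid nanoparticles, confirming that wild type responds above background but well below its adenoviral level.

If log10 responses have standard deviation s, the group difference has standard error s√(2/n). Detecting an F-fold gain with 80% power at the 5% level requires log10 F to span 2.8 standard errors, giving n ≈ 16(s/log10 F)² per group.

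Retain a reproducible, correctly folded winner that is no worse in the intended vector, then test tumour protection directly.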